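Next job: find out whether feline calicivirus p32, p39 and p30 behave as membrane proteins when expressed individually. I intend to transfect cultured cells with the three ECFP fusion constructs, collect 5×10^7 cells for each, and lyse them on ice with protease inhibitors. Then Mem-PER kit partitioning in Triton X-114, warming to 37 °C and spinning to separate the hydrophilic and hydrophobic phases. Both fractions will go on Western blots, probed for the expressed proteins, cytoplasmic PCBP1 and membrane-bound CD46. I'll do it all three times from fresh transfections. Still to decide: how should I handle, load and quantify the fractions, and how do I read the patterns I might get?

My first concern is that the two phases differ in volume, protein content and detergent. Loading equal protein would overrepresent the protein-poor hydrophobic phase, possibly severalfold, and its detergent can distort lanes. Both effects are large enough to matter, but handling fixes them.

I also wonder whether soluble ECFP could pull a membrane protein into the aqueous phase. A real transmembrane segment usually binds enough detergent to carry such a tag, so I'd expect a partial shift at most. An ECFP-only sample would confirm that the tag itself stays aqueous.

I'd go ahead, clearing the lysate cold, saving the pellet, and keeping the phases warm while separating them. I'd avoid the interface, bring both to equal volume, and dilute further or clean up both if lanes smear. Then I'd load equal cell equivalents beside input and pellet, heating gently because membrane proteins can aggregate on boiling. From unsaturated, full-length bands, I'd calculate hydrophobic signal divided by the sum of both phases for each transfection, checking recovery against input.

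With PCBP1 aqueous and CD46 mainly hydrophobic, I'd read a fusion that follows CD46 as behaving like an integral or strongly anchored membrane protein. One that follows PCBP1 is probably soluble or peripheral. A split beyond the controls' cross-contamination suggests weaker hydrophobicity or mixed populations, while an aqueous band near 27 kDa suggests cleaved ECFP. Protein mostly in the pellet remains unclassified, and misplaced controls mean repeating the separation.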